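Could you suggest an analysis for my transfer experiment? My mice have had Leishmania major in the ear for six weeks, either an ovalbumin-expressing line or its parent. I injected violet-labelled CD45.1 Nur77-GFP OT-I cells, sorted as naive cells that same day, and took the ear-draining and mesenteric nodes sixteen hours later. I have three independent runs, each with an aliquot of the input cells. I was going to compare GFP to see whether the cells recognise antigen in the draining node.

Your GFP comparison is the right analysis. I would hesitate if you had expanded the cells and left them in chronically infected mice for a week. The reporter can then look alike with and without antigen, and dye dilution against the parental infection has to settle the question. That problem has been seen in only one model, and its cause is uncertain.

Your cells went in naive and came out after sixteen hours. They bring no activation from culture, and a new GFP signal should still be present. They have also had too little time to divide, so dilution would tell you nothing about recognition.

1. Gate live, single CD8 cells and select the CD45.1 donors. Check that each sample contains enough events for a stable estimate, because early recovery can be low.
2. Confirm that the donors form one bright violet peak, as expected at this time.
3. Set a GFP-high threshold from each run's input aliquot, acquired with the same settings. Naive reporter cells have some basal GFP, so non-reporter host cells would put the threshold too low.
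4. Calculate 100 × GFP-high donors / all donors for each mouse and node. Record median GFP as a supporting measure.
5. For each node type, subtract the parental group's mean from the ovalbumin group's mean. Use mice as replicates, include run as a block, and report a confidence interval.
6. Conclude that recognition is antigen-dependent if the difference is reproducibly positive. This comparison also validates the reporter in your system and accounts for any GFP induced by infection alone.

Analyse the mesenteric nodes against their own parental controls, without assuming that they are negative. At sixteen hours there has been little opportunity to move between nodes, so raised GFP in the ear-draining node is reasonable evidence of recognition there. You can go ahead with the files you have.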